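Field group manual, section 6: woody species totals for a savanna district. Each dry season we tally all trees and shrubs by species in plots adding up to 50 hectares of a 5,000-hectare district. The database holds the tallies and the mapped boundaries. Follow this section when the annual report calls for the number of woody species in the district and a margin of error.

1. Record species s, individuals n, plot area a and district area A, since precision depends on all four.

2. Test the tallies against a logseries by chi-squared, as the projection assumes one.

3. Obtain α from s = α ln(1 + n/α). With ω = aα/n, the district total is S = α ln(1 + A/ω).

4. Compute Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), where U = S − s, x = a/(a + ω) and X = A/(A + ω). This is the critical step, because it allows for the species missed and for error in the fitted curve.

5. Reject any standard error close to √(0.69α). That signals Fisher's classical count variance, which stops growing near α ln 2 and is blind to sampling effort. For plots covering 1%, it yields only about a third to a fifth of the proper margin.

6. Publish S ± 1.96√Var(S) as conditional on the logseries, because local fit cannot prove district-wide fit and clumping is unmodelled.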